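If a single fault can fool two tests, their agreement does not rule it out. A bacterial isolate gives a PCR band for a gene, and sequencing confirms the band. Yet trace DNA from elsewhere would pass both checks. To learn whether the isolate carries the gene, you need a different kind of information, such as copies per genome.

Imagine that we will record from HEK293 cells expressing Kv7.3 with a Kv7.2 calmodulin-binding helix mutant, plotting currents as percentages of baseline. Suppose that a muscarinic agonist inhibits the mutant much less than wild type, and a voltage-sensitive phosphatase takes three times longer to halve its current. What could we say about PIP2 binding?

Our two depletion assays are the band and its sequence. The single fault might be slow exchange of lipid with the channel, although that remains a hypothesis. What we know, from limited evidence, is that mutants behaving this way can need more PIP2. Claiming tighter binding could be exactly backwards.

Say only that the mutant resists depletion, and then recover the information that percentages discard. Measure current per unit capacitance at +40 mV, with and without the PIP2-producing enzyme PIP5K, at fixed channel DNA amounts. If surface expression is normal and a small basal current climbs to the wild-type level, conclude that apparent affinity is lower. Describe the speeds of decay and recovery as separate findings.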